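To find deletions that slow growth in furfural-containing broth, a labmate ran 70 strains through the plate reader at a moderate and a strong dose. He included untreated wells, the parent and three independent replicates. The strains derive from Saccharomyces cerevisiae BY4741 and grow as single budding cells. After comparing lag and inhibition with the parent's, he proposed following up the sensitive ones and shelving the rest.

Sending this screen back for colony extension measurements would misjudge the organism. That precaution matters in filamentous fungi, whose mutants can look normal in wells yet spread poorly on furfural agar, possibly because early absorbance mostly reflects germination and initial biomass. These budding cells have neither conidia to germinate nor hyphae to extend, and optical density follows the very growth in broth that he is asking about. His plan is sound. He should pursue strains whose lag delay or inhibition reproducibly exceeds the parent's range and confirm them by complementation.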